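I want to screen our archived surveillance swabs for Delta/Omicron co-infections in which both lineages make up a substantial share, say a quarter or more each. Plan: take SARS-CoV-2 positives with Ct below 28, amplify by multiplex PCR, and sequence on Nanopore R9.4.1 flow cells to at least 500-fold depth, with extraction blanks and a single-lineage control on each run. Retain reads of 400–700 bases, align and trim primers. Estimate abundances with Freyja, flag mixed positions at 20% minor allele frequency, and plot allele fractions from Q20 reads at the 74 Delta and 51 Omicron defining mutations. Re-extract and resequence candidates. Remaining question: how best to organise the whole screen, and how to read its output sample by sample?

A true co-infection should show Delta and Omicron mutations at complementary fractions across the genome. A 70:30 mixture, for example, puts Delta markers near 0.7 and Omicron markers near 0.3, with Freyja agreeing.

Could Nanopore error hide or imitate that? R9.4.1 reads have roughly 5% error, much of it indels, and miscalls to one particular base are usually a few percent at most. A lineage at 25% contributes about 125 of 500 reads, with sampling error of about two percentage points. A few awkward sites may misbehave, but errors cannot plausibly create or erase that signal across 125 defining positions. They would matter for a lineage at a few percent, far below this target.

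Organise the screen in this order:

1. Select swabs with Ct below 28, starting with the months when both lineages circulated.
2. Sequence in batches with the blanks and single-lineage control, requiring barcodes at both read ends.
3. Filter by length, align, trim primers and mask poorly covered amplicons. Apply Q20 to base quality at the plotted sites, since few whole R9.4.1 reads average that high.
4. Accept runs with clean blanks and an unmixed control, then tabulate coverage, Freyja abundances and mixed-site counts beside each plot.
5. Re-extract and resequence candidates, including borderline ones.

Read each sample as follows:

- One marker set near 100% and the other near zero means a single lineage, even with a few isolated mixed sites.
- Both sets at complementary intermediate fractions across the genome, with each lineage at about 25% or more, make a candidate.
- Near-fixed Delta markers switching to near-fixed Omicron markers along the genome suggest a recombinant.
- A mixture that disappears on re-extraction indicates processing contamination.

The straightforward reading holds. Report candidates that reproduce at similar proportions as co-infections, as the platform is amply accurate for mixtures this large.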